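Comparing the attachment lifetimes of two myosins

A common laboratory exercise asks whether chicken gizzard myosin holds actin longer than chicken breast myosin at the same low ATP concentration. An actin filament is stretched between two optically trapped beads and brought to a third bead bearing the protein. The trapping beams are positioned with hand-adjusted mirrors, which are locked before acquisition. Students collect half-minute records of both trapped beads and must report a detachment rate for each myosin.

The analysis depends on how the traps were operated. On instruments running isometric feedback, the covariance between beads can jump briefly during an attachment and mimic release. Such records need neighboring events joined wherever the gap is under two covariance windows and motor-bead force fails to regain baseline. Locked mirrors provide no feedback, so here each detected event is taken as it stands.

Compute a running covariance, using the shortest window that resolves the two states, usually 8–15 ms. Describe each record's covariance histogram with two Gaussians. An attachment is an excursion from the upper, unbound mean down to the lower, bound mean and back again. Place its boundaries at the threshold giving the least overlap between the Gaussians, and check them by eye against the bead records.

Remove events lasting less than two windows, the dead time. For exponentially distributed lifetimes, subtract the dead time from the mean of the remaining durations and take the reciprocal. This is the detachment rate, and the myosin with the lower value holds actin longer.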